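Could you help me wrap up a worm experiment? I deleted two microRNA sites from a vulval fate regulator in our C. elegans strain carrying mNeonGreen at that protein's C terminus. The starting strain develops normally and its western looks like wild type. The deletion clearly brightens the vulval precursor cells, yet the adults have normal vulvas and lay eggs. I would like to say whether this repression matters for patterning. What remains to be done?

Reporting that repression is unnecessary could be a false negative. A fusion can support normal development at normal abundance yet be too weak to disturb patterning when overproduced. Inject untagged worms to make the same deletion, since you cannot practically cross away the neighboring tag. Quantify expression in the tagged mutant against its parent, and confirm by RT-qPCR that mRNA changes similarly in both backgrounds. Then grade vulval defects in both mutants and both parents, drawing your conclusion from the untagged pair. Comparable derepression with weaker defects in tagged worms points to interference from mNeonGreen.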